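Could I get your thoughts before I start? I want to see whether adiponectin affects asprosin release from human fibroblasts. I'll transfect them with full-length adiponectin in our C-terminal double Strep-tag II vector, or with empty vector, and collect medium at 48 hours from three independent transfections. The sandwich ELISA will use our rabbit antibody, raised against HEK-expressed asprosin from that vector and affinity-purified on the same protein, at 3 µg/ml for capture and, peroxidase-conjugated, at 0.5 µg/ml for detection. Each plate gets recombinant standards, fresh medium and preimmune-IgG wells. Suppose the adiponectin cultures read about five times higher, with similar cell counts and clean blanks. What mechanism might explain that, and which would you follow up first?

The ELISA responds to anything that can bind two molecules of this polyclonal antibody at once. The immunogen carried a double Strep-tag II, which is foreign to a rabbit, and purification on the same protein retains anti-tag antibodies alongside anti-asprosin ones. Both capture and detection reagents therefore probably recognise the tag.

The transfected adiponectin carries that same tag and is secreted into the assayed medium. It forms trimers, hexamers and larger assemblies, so each particle offers several tags for bridging the antibodies. Overexpressed adiponectin could greatly exceed endogenous asprosin, allowing even a minor anti-tag fraction to produce a fivefold signal. Empty vector supplies no comparable secreted protein. If asprosin release were entirely unchanged, the adiponectin wells could still read high, with good standards, clean fresh-medium and preimmune wells, and similar cell counts.

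Placensin, the related fibrillin-2 propeptide, is a weaker candidate. It would need both appreciable cross-reactivity and strong induction by adiponectin to explain the difference. Unchanged placensin would merely add background to both groups.

The likeliest explanation is therefore direct detection of tagged adiponectin, and that should be followed up first. Spike purified tagged adiponectin into fresh medium and compare it with untagged adiponectin, then check whether excess double Strep-tag peptide or Strep-Tactin depletion removes the increase from conditioned medium. For the main experiment, use untagged adiponectin and preferably antibody purified on untagged asprosin. Only if the rise survives, ideally confirmed by an asprosin-sized band with an independent antibody, would FBN1 expression and furin cleavage of profibrillin be worth pursuing.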